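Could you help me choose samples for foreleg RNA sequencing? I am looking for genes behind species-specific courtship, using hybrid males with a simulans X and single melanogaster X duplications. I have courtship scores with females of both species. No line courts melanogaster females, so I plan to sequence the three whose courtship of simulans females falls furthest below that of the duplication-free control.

Your scores combine preference with general willingness to court. Duplication carriers tend to court much less anyway, so you could end up sequencing merely sluggish lines. Meanwhile, a segment can shift preference without overcoming rejection of pure melanogaster females.

Rescreen before sequencing. Divide each line's males between simulans females and F1 hybrid females, which carry the melanogaster pheromone but are sometimes courted. Within each line, calculate the fraction courting F1 minus the fraction courting simulans. Sequence lines with repeatably positive differences, using ordinary duplication lines as controls.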